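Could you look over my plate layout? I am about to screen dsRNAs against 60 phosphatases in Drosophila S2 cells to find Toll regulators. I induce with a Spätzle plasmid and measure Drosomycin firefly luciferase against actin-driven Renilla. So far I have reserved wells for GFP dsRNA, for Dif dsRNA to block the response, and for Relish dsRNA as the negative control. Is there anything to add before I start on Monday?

Change your negative control to Imd or Kenny. In S2 cells, Spätzle-induced Drosomycin reporter activity needs Relish as well as Dorsal, so your Relish wells will probably lose most of their induction on a perfectly good plate. Dif knockdown leaves most of it, so use MyD88 as your blocking control.

Results differ between labs, so make Monday's plate a calibration.

1. Cotransfect the reporter, normaliser and Spätzle plasmid with dsRNA against GFP, MyD88, Dorsal, Dif, Relish, PGRP-LC, Imd, Tab2 or Kenny. Include GFP wells without Spätzle.
2. After about 48 hours, calculate R as firefly divided by Renilla. Percent activity is 100 × R(knockdown) / R(induced GFP), and the uninduced wells mark complete loss.
3. Expect only MyD88, Dorsal and Relish knockdowns to approach that floor.
4. Verify that the Imd-side dsRNAs suppress an Attacin A reporter after four hours with heat-killed E. coli.

If the upstream Imd dsRNAs work there and spare the Spätzle response, start screening. If they lower both responses, look for unintended Imd stimulation first.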